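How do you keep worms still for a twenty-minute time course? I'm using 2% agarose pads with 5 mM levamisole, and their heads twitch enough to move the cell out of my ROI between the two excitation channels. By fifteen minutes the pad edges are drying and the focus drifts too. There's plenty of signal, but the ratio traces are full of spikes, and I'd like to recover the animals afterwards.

I'd switch to 10% agarose pads in M9 with about 0.5 µl of 0.1 µm polystyrene beads (2.5% suspension). Keep liquid minimal, since friction does the holding. If heads still twitch, add your levamisole to the pad and preincubate for ten minutes, provided it doesn't affect your readout.

Seal with VALAP or Vaseline against drying, leaving a small air gap to limit hypoxia, and let the mount settle for five minutes. To recover worms, lift the coverslip without sliding it, add M9 and transfer them to food.

The spikes are probably movement between channels, so spend your spare signal on 10 to 20 ms exposures taken back to back. Register each pair and use a generous, tracked ROI with background subtraction. If movement persists, try a microfluidic trap.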